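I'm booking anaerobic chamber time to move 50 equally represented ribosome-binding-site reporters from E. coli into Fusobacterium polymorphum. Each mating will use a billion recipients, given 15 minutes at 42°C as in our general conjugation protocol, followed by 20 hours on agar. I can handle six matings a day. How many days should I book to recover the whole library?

Your calendar depends on a transfer rate that you haven't measured, under a treatment that wasn't chosen for this recipient. Such treatments travel poorly between species, and a schedule built on one can be out by severalfold.

In the related F. animalis, untreated cells yield 10^-8 to 10^-7 transconjugants each, and that heat step brings no significant improvement. Fifty constructs need about 345 independent transconjugants for a 95% chance of completeness. If your species behaves similarly, that means 4 to 35 matings, or one to six days of setting up. A single day could leave gaps.

What does help F. animalis is 15 minutes in 12% ethanol, worth roughly fourfold. That rests on one strain, with no known mechanism, so it is only a candidate for yours.

Book a pilot first. Split three independent cultures into ethanol, heat and untreated portions, washing the ethanol out before adding donor. Count viable recipients before and after, and choose by total transconjugants per mating, since killing can flatter the ratio. Divide 345 by the winning yield, add extra for siblings, and book one day per six matings.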